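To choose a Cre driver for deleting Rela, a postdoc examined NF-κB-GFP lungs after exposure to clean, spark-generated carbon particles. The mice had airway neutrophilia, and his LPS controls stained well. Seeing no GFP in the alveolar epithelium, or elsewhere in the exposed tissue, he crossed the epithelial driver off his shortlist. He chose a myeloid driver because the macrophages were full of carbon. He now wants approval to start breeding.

Before breeding anything, measure target-gene induction by qPCR in purified type II cells and macrophages. The epithelial driver was rejected on uninformative evidence. Mild particle inflammation can leave all cells unstained, probably because the assay misses weak activation, which LPS controls do not test. Swallowing carbon does not establish a response either.

Collect at least four independent preparations each for particles, vehicle and LPS, starting at 12 hours and adding macrophages at 3 and 6 hours. Isolate CD45-negative, fibroblast-depleted epithelium, verify it with pro-surfactant protein C, and sort macrophages free of neutrophils.

Normalise Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz to Actb and Hprt. Calculate fold change as 2 raised to the power of vehicle ΔCt minus exposed ΔCt, within each population.

Choose the driver for whichever population reproducibly induces several targets, without requiring GFP. With carbon, that may well be the epithelium. Check NF-κB DNA binding in that fraction too, because transcripts only suggest the pathway. The knockout can then test whether those cells initiate inflammation.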